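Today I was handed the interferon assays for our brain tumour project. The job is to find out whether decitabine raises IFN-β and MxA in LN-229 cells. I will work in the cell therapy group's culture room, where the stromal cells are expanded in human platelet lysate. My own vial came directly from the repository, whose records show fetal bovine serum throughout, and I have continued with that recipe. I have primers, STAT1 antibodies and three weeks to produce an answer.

I first need to decide whether vehicle wells make a fair baseline. They might not if my cells had grown in platelet lysate, which can activate interferon signalling in glioblastoma cells and so shrink apparent induction. I would then have to move them into bovine serum and compare the two media. But the lysate here goes to other people's cultures, and mine have a continuous history in serum. I can use the ordinary design and start now.

1. I will set aside one serum lot and start three independent cultures, seeding sparsely enough that the controls will not be overgrown at harvest.
2. I will apply a range of decitabine concentrations, replacing the drug daily for three days because it is unstable in medium. Vehicle wells will get the same solvent and the same medium changes.
3. I will give separate wells interferon to check phospho-STAT1 and MxA responses. Others will receive transfected poly(I:C) to check IFN-β induction, with transfection reagent alone as their control.
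4. I will harvest on days three and six, since demethylation needs cell division. Each harvest will include its own vehicle wells and a viability count.
5. I will blot phospho-STAT1, total STAT1 and a loading control, and run qPCR on DNase-treated RNA, checking that the drug leaves my reference genes steady.
6. I will take target Ct minus reference Ct as ΔCt, then treated ΔCt minus vehicle ΔCt as ΔΔCt. I will plot 2^(−ΔΔCt) for each culture and do the statistics on the Ct scale.

If the transcripts and phospho-STAT1 rise consistently at tolerated doses, I will report induction. If only the positive controls respond, I will report that decitabine had no detectable effect on this schedule. Neither conclusion needs an extra comparison of media.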